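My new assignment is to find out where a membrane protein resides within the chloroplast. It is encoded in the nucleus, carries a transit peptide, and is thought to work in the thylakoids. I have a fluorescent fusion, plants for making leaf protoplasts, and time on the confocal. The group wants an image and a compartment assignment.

Most people would leave the transfected cells in darkness overnight, but that can strand an imported thylakoid protein in the stroma. I will therefore incubate half under growth lights and half dark, in W5 at 22 °C for 12 hours, during the donor plants' day. If only light brings the fusion onto chlorophyll, while a soluble stromal marker stays separate, the lit cells give its destination. The dark cells then show import without delivery. This dependence may not hold for every protein, so the pair is my check.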